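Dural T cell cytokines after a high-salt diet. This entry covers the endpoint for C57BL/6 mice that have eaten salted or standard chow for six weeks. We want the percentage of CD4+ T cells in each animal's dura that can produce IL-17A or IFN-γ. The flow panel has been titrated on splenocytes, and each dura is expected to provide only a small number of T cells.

1. Remove the dura in ice-cold PBS and **keep it intact until stimulation is finished**. Starting from a suspension, as we do for spleen, is reported to reduce viability markedly, and fewer survivors give less reliable percentages.
2. To induce and trap cytokines, submerge it in RPMI with 10% serum, 10 mM HEPES, PMA (20 ng/mL), ionomycin (1 µg/mL) and brefeldin A. Allow 4 hours at 37°C in 5% CO₂.
3. Now free the cells in 1 mL RPMI with 2% serum, 10 mM HEPES, collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) for 30 minutes at 37°C. Retaining brefeldin A is untested but sensible, because its block is reversible.
4. Vortex, pipette and filter at 70 µm to remove clumps, then wash twice in cold PBS.
5. Apply viability and surface stains while membranes are intact, then fix, permeabilize and add cytokine antibodies.
6. Rehearse both orders on matched spare duras before the endpoint, recording viability, live CD4+ counts and cytokine signal, because the evidence is a single laboratory's qualitative report.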